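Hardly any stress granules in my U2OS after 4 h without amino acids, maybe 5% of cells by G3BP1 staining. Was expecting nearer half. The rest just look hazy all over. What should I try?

Your 5% may be real. Amino acid withdrawal is a fairly weak trigger for stress granules, and a cytoplasmic haze is how G3BP1 normally looks when it hasn't condensed. I'd run one plate that tests both the starvation and the staining.

1. Include 0.5 mM sodium arsenite for 30 to 60 minutes as a positive control. Nearly every U2OS cell should form obvious granules, and if they do, your staining and imaging are fine.

2. Make the starvation complete. Ordinary serum supplies amino acids, so wash twice with warm amino acid-free medium and use dialysed FBS. Check that no glutamine or GlutaMAX is being added. Try EBSS alongside as a harsher condition, bearing in mind that it also removes growth factors.

3. Fix at 1, 2, 4, 8 and 16 hours, with cells about 60 to 70% confluent. You may be missing the peak, since autophagy replenishes amino acids and GADD34 feedback reverses eIF2α phosphorylation.

4. If arsenite also gives a haze, work on detection. Fix straight away in 4% formaldehyde for 15 minutes, permeabilise in 0.2% Triton for 10, titrate the antibody and image at 60x, ideally by confocal. Costaining for eIF3b helps confirm small granules.

Blot parallel wells for phospho-eIF2α and phospho-S6K. If the first doesn't rise and the second doesn't fall, the cells aren't starved. If both respond and arsenite works, starvation probably just makes few granules in your cells. In that case, check whether the figure of one half came from medium also lacking glucose, or from cells overexpressing G3BP1, which form granules more readily.

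If you just need reliable granules, use arsenite or 1 µM thapsigargin for an hour. If it has to be starvation, try 10 µg/mL puromycin for the last 30 to 60 minutes to release mRNA from ribosomes, with a puromycin-only control.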